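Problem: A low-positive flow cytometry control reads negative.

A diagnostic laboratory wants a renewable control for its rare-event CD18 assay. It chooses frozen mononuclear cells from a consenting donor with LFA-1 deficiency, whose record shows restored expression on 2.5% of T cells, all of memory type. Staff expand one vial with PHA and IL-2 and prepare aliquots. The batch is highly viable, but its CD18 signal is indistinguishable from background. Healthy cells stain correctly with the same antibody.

An expanded batch consists mainly of the descendants of whichever cells divided. LFA-1-deficient T cells grow well with PHA or CD3/CD28, whereas rare revertant memory cells may not proliferate at all. A negative batch is therefore expected, and growing another vial will probably reproduce it.

The final positive fraction is fR / (fR + (1 − f)D), where f is the starting fraction among T cells, and R and D are the net fold expansions of positive and deficient cells. With f = 0.025, R = 1 and D = 50, only about 0.05% remain positive. Cell death lowers this further.

1. Stop committing original vials to expansion. Stain an uncultured aliquot for CD18 with naive, memory, CD4, CD8 and γδ markers, since the revertant lineage differs among donors.
2. To verify reversion, sort positive and negative cells from that aliquot and sequence them directly. Look for a restored normal sequence or a compensating change that repairs the reading frame.
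3. Save the remaining uncultured cells for small assays. Purifying the positives cannot be expected to make them grow.
4. Before any further attempt at a revertant line, run a small division-dye assay. Gate positives and negatives separately, compare matching memory subsets and a healthy donor, and estimate R and D from cell counts.
5. Restain the existing batch with enough events to separate rare positives from background. If it is negative, keep it as a deficient control. It does not overturn the donor's record.
6. For renewable positive cells from this donor, correct the mutation in the deficient line, then mix corrected and deficient cells at the desired ratio.

The growth failure is known from few patients, and its speed under other protocols is uncertain, so step 4 is your local check. The outcome may differ if a donor's revertants include naive cells.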